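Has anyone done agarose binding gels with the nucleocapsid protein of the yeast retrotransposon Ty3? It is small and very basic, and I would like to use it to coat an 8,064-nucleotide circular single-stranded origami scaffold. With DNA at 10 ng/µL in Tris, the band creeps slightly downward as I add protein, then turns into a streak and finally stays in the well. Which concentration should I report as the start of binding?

Long single strands can speed up when a condensing protein binds, because collapsing the coil may matter more than adding mass or masking charge. Your downward creep could therefore be the first visible binding. The streak probably marks aggregation, so reporting its onset could overstate the protein needed.

This behaviour is known mainly from HIV-1 NCp7 and its relatives on long DNA circles. Treat the numbers below as starting points and find your own thresholds for Ty3.

Most importantly, dilute the reaction tenfold. Each ng/µL of DNA is about 3 µM nucleotides, so you would go from 30 µM to 3 µM. Reduce the protein in proportion. At an unchanged ratio, dilution lets circles compact individually with less chance of fusing.

Next, replace plain Tris with a pH 7.4 buffer containing 100 mM NaCl and 1 mM magnesium. Leaving these out favours clumping. Allow 30 minutes at 37 °C, as prolonged incubation encourages fusion and ice slows compaction.

Cover roughly 0.03 to 0.75 µM protein, including a blank and several points near 0.3–0.4 µM. NCp7 compacts most at about one molecule per 8–10 nucleotides and smears when in excess. For resolution, pour a 25 cm gel of 1% agarose in 0.5× TBE, apply 3 V/cm for 17–18 hours, and post-stain.

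Check the blank for linear scaffold, which adds a band and aggregates more readily. Then call a progressively faster band compacted, a slower one probably coated, and a trail or bright well probably aggregated. An unshifted lane alone does not exclude binding.

If dilution favours the fast band, confirm single compact particles by AFM or light scattering. Report the lowest dose giving a reproducible shift in either direction as the onset of detectable binding, along with DNA concentration and buffer. List the aggregation threshold separately, and do not carry this interpretation over to short staples or duplex DNA.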